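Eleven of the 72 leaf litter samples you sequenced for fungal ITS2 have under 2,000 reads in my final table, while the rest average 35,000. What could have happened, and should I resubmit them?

Most likely those eleven amplified poorly because of inhibitors in the litter. They are worth redoing, but first compare their raw and final read counts, since some may need no new sequencing.

1. Few raw reads and weak PCR products suggest inhibition by humic acids or tannins, or too little DNA. Test the extracts neat, at 1:10 and at 1:50, with about 0.4 µg/µL BSA. If dilution helps, resubmit diluted or cleaned DNA. If DNA is scarce, re-extract with a soil kit.

2. Few raw reads despite good products suggest uneven pooling. The existing libraries can simply be repooled and sequenced.

3. Normal raw counts mean the reads were lost in processing, so find the step where they drop. Losses at trimming or length filtering suggest primer dimers, which need another cleanup or PCR. Losses at quality filtering or merging can reflect long ITS2 variants or a dominant fungus, such as Trichoderma, whose read quality collapses midway. If the quality plots show that drop, remove the bad tails from all 72 samples before filtering (Trimmomatic in paired mode, SLIDINGWINDOW:5:20). Avoid fixed truncation, and try forward reads alone if merging still fails. Losses when removing nonfungal reads point to plant DNA and call for more selective primers.

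Send us the eleven IDs so we can check their library yields, and include two successful samples with any resubmission to check for batch effects. Before dropping any, see whether they share a litter type or treatment, because excluding them could bias your comparison.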